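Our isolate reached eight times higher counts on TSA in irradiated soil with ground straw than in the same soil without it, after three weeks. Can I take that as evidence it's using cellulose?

Not on its own. Straw also supplies soluble sugars, amino acids and hemicellulose, which could easily support three extra doublings, and it may improve survival by holding water. TSA also counts any microbes that survived irradiation or came with the straw, so confirm the colonies are yours by marker or strain-specific PCR. To test cellulose use:

1. Repeat with unamended soil, straw, hot-water-washed straw and microcrystalline cellulose at about 0.5% by weight, matching moisture and added nitrogen. Follow counts and CO2 weekly, including uninoculated controls for each. If those grow, autoclave the soil and amendments and retest. A response to pure cellulose is good evidence, while a response only to unwashed straw points to solubles.
2. Meanwhile, check for filter paper breakdown in mineral medium over two to four weeks. Congo red clearing on CMC agar is quicker, but only indicates endoglucanase activity.
3. If you need proof in soil, add 13C-cellulose and measure labelled CO2.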